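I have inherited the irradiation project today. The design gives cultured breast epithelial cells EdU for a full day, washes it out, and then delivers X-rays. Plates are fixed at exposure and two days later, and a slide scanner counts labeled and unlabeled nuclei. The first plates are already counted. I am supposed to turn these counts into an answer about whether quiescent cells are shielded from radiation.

An EdU label records what a cell did before irradiation, and it stays put when damage makes that cell stop cycling. So my positive nuclei could include many cells that spent most of the experiment quiescent. If quiescence helped them, both groups would fare similarly, and I would wrongly dismiss it. Fixed plates also cannot tell me what the missing cells were doing before they died.

I need a live CDK2 reporter, filmed from a day before exposure to two days after. I'll separate families that were quiet already, families that became quiet, and families that never stopped, then work out the size and survival of each set. The before-exposure split can stay as a measure of prediction.

Becoming quiet takes time, which gives that set a head start on survival. I'll check by classifying living cells at one later time and counting deaths only from there.

I also want irradiated and sham p21 knockouts beside wild type. Extra radiation deaths in cells unable to rest would strengthen the case, though p21 has other jobs. None of this will tell me whether survivors regrow.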